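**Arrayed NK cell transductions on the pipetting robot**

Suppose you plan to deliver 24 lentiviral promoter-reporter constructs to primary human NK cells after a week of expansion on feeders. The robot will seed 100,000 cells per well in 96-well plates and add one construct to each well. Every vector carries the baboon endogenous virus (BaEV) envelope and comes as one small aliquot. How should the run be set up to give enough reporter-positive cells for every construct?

1. **Plan for a final viscosity of 3 centipoise (cP), using methylcellulose.** This gives roughly five to eight times the transduction of ordinary medium without detectable toxicity. Dispensing five times more vector would drain the aliquots and only about double it.
2. **Look up the percentage of 56 kDa methylcellulose that gives 3 cP.** Match the grade, because viscosity depends on it and the benefit declines above the target.
3. **Dispense a 3% stock in IMDM slowly,** since viscous liquids pipette poorly at speed. A 200 µL well needs 200 × target percentage / 3 µL.
4. **Add cells, vector, IL-2 to 100 U/mL and medium to reach 200 µL, then mix.** Count every addition, as each dilutes the polymer. Base doses on NK titres, because HEK293T titres understate BaEV activity.
5. **Leave commercial enhancers off the deck.** They contribute nothing further in this medium.
6. **Incubate for 24 hours, wash with warm medium and resume expansion.** A second day brings no gain.
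7. **Read the plates on day nine,** because earlier fluorescence exaggerates stable transduction.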